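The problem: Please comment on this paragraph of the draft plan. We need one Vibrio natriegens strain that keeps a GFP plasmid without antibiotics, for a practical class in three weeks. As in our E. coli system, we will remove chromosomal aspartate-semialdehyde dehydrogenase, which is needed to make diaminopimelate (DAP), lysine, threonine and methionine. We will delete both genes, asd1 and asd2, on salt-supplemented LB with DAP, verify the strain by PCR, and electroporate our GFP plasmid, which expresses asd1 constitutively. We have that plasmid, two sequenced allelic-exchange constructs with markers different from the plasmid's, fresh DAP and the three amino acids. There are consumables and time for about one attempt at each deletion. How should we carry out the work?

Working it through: The required product is a complemented strain, but the draft reaches it through a double mutant that must live on supplements and then survive electroporation. The question is whether that intermediate is safe to depend on with one attempt per deletion.

Redundancy is already covered by removing both genes. Shortage of lysine, threonine or methionine is unlikely on LB, and the DAP is fresh. However, DAP in the agar helps only if it reaches the cytoplasm fast enough to support wall synthesis. E. coli manages this, but nothing stated shows that the very fast-growing V. natriegens does so on this medium. If rescue is poor, double mutants would lyse, and the exchange would return only wild-type alleles or no colonies. Even partial rescue could leave cells too fragile for washing and pulsing. This is a risk, not an established defect, but it would surface after the consumables were spent.

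The plasmid offers a way around it. Because it expresses asd1 constitutively, it can supply the enzyme internally throughout construction, and its marker is compatible with both exchange constructs. Deleting one gene before introducing it gains little and assumes that the remaining gene is adequate alone.

The plasmid is also a piece of asd1 DNA, so it could recombine with the deletion construct or give a misleading PCR band. Recombination should be uncommon if the exchange arms are mainly chromosomal flanks absent from the plasmid. The PCR problem remains, so verification needs chromosomal primers outside those arms. Finally, DAP would shelter any plasmid-free cells able to use it, so it has no place in the class medium.

The order should therefore be reversed, with good confidence that this is the safer route. Electroporate the GFP plasmid into the parent first, then delete asd1 and asd2 in turn on salt-supplemented LB under plasmid selection, confirming each locus with the outside primers. Freeze the verified strain, and passage it without antibiotic or DAP to confirm that colonies stay green for the length of the practical.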